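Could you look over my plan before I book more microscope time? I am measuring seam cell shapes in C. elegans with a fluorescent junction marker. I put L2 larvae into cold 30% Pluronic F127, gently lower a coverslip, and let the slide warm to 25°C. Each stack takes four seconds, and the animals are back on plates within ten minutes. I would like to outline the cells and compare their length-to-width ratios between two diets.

How well this gel holds a worm depends on its life stage. Adults push through it at about 120 µm every five seconds, and a light squeeze with 40 µm spacers leaves about 24 µm. Holding them to 1–2 µm takes 30 µm spacers, which flatten them to half their thickness or slightly less and are well tolerated in short sessions.

You are imaging L2 larvae, which stay still in the gel alone, so carry on without beads. Keep the solution at 4°C, finish mounting within two minutes, and flatten the gel only gently. Reports from different labs are mixed, so begin your session by following a landmark in several larvae at four-second intervals, and use that to set your crop.

Then collect your stacks and outline the same cells at the same developmental stage on both diets. Divide each cell's length by its width, average within each animal, and compare the diets across independent plates. Afterward, dissolve the gel in buffer and pipette the larvae back onto food.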